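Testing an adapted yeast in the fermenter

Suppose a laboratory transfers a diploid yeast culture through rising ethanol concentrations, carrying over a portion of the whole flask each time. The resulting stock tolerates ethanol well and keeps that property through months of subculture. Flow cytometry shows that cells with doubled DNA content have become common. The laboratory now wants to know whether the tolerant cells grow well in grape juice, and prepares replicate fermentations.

The usual approach is to compare growth of the adapted stock and its parent, then credit the outcome to tolerant cells. Its flaw is that enrichment can leave many parental-like cells behind, and the fermenter selects again. Fresh juice contains little ethanol, so those cells may supply most of the growth. Lasting tolerance does not exclude this, because a mixture can pass a tolerance test on the strength of some of its members.

First, establish a heritable marker. Isolate colonies of each ploidy, test their tolerance and profile their copy number separately. DNA content is useful only if it distinguishes the tolerant population. If nothing natural does, consider barcoding characterized clones.

Second, measure the actual inoculum. Fix cells in ethanol, digest their RNA, sonicate briefly and stain their DNA. Divide each G1 peak position by that of a known diploid yeast to obtain a DNA index. Tetraploid G1 cells overlap diploid G2/M cells, so exclude clumps, look for the tetraploid G2/M peak at twice the signal, and use pure cultures to estimate the overlap. Ignore shifts within the peaks' coefficient of variation.

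Third, sample every vessel during growth and at the end, resuspending the sediment and freezing some cells for DNA. Divide the number of cells in the marked population by all yeast cells counted, and compare this share with the starting value. This comparison matters most. A population that starts as the majority and becomes barely detectable cannot be credited with the final biomass.

Fourth, confirm ancestry with an independent genetic marker, because tetraploid yeast can shed chromosomes and come to resemble the parent.

Finally, attribute growth only to the populations recovered. Without these measurements, one can say only that the stock grew. A decline shows a disadvantage in that mixture and juice, and supports no general rule about tolerance or ploidy. To learn how tolerant cells perform alone, ferment with purified isolates whose tolerance has been retested.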